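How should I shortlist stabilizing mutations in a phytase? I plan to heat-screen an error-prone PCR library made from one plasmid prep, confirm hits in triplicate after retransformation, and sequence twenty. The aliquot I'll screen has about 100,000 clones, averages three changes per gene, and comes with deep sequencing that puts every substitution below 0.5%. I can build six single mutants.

Noisy hits are the usual concern, but your triplicate confirmation deals with those. Winners drawn from one pool do raise another question, since agreement can reflect their source. A minor template variant sometimes dominates a library before selection, and then turns up in every winner without contributing anything.

That requires the variant to be common when screening begins. Your deep sequencing describes the very aliquot being screened, and shows that nothing is. A few unselected clones would add little.

Go ahead and rank by recurrence. Spend all twenty reads on winners, count identical clones once, and favour substitutions that appear repeatedly on different backgrounds or cluster in one region. Build your best six and compare their heat tolerance with the parent's.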